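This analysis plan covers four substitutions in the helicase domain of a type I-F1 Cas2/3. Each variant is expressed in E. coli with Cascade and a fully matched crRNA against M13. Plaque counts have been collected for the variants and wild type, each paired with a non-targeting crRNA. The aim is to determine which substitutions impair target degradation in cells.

Plaque counts will not determine the ranking, because Cascade can block M13 unaided and make inactive variants look normal. We will check this in a strain lacking Cas2/3.

Every strain, including that one, will be transformed separately with multicopy protospacer-plus-PAM and non-target plasmids, under induction and full selection. Interference will be non-target divided by target colonies per microgram, from at least three independent experiments. Since Cascade also partly impedes plasmids, only interference above the Cascade-only value will count towards Cas2/3. Ranking requires that wild type clearly exceed this baseline beyond replicate scatter.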